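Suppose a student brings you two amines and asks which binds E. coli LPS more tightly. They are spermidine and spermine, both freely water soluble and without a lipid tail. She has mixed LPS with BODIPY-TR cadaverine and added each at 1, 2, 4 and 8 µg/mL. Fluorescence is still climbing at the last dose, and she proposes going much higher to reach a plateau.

She should go ahead. You would hesitate with a greasy, singly charged amine, whose signal can turn downward from around twice its minimum inhibitory concentration, probably because it forms micelles with LPS that quench the probe again. But that takes a surfactant, and her molecules have no tail to make them one.

So she extends the series in twofold steps, holding pH constant, until the response levels off. She subtracts the LPS-plus-probe baseline, fits each whole curve, and compares the molar concentrations giving half-maximal displacement. The lower value indicates tighter apparent binding.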